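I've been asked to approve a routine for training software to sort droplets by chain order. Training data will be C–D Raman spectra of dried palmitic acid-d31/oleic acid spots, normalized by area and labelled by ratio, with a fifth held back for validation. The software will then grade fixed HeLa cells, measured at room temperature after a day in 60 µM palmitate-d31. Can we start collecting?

Both training and validation use a substitute for the real specimen. Passing such a test shows only that the substitutes can be told apart. A state missing from them will still be given one of their labels.

For us, that missing state is the ordered droplet. The acid mixtures change shape with ratio, so validation might look fine, yet they don't reproduce the droplet band, probably because they mix unevenly. We would be issuing confident grades with no physical meaning.

We can't start with these spots, then. I'll train on the phospholipids DOPC and DPPC-d62, whose mixtures take in nearly the full cellular range, at DOPC/DPPC-d62 ratios of 0–8 in steps of 0.5. I want about ten agreeing positions per dried spot. Before approving, I'll overlay real droplets from palmitate with and without arachidonate, expecting those given palmitate alone to look like almost pure DPPC-d62.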